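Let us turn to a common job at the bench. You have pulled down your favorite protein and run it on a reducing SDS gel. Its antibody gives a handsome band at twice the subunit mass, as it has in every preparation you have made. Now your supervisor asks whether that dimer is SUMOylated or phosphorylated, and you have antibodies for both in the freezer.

Most of you would simply reprobe that band. But a dimer sturdy enough to survive SDS may keep those epitopes buried, even while another antibody binds beautifully. So deliberately make monomers. Leave part of your sample in hot, reducing 2× SDS loading buffer for an extended period, using a time course to find the least treatment that dissociates nearly everything. Watch that the monomer grows as the dimer fades, because otherwise you may just be losing protein. Then probe the released monomers next to the original sample. We do not know how widespread this hiding is, and those paired lanes are how you check.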